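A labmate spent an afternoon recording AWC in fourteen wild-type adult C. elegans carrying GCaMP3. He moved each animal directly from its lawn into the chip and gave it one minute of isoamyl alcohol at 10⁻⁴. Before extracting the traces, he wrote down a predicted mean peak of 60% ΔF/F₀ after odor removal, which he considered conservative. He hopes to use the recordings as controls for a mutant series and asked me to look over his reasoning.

His estimate is probably too high by about its entire value. He allowed for a modest response, but time away from food is a prerequisite for the usual rise, and his animals had almost none. My advice was as follows.

First, change the prediction to an approximately flat mean. No scaled copy of a starved worm's trace is a good forecast for these recordings.

Second, repeat the experiment after holding worms on a plate without bacteria. Note when each leaves food and when it is stimulated, so that loading time counts, and equalize this interval between groups.

Third, choose the interval by a pilot, giving separate animals 0, 15, 30, 60 or 120 minutes. The shortest wait with dependable responses becomes the standard.

Fourth, record some animals with no odor, as extended starvation alters the baseline. Larval AWC becomes more spontaneously active by around two hours without food, although that sets no threshold for adult odor responses.

Fifth, use ten or more animals in every condition. Take F₀ from a fixed baseline window, compute (F − F₀)/F₀, and display individual peaks after removal with the mean. Treat buffer-only switches identically, because picking the highest point of a noisy trace yields a positive number even when nothing happened.

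Sixth, pair any flat result with starved wild-type animals from the same session. If those respond, the indicator and odor supply are working. This also checks the feeding effect in his hands, which matters because reports from other groups are mixed. Going up to 10⁻³ is unlikely to help.

Finally, run the mutants and controls in both feeding states. Loss of CMK-1, for example, permits strong responses in fed animals, and against his present controls that could pass for a keener sense of smell.

If his traces are flat, he should report no detectable response under these conditions. Smaller signals could still exist, and the worms may still smell the odor.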